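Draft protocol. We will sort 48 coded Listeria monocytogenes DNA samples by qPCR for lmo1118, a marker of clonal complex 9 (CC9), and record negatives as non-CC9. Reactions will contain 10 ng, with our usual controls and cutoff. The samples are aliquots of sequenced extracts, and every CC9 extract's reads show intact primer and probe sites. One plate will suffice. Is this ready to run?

Comments. One recognition site stands for a whole group here, so any member lacking it would be called an outsider. An antiserum can likewise overlook a protein bearing a fatty acid, possibly because its binding site is masked. Among uncharacterised Listeria, near-identical CC9 isolates can differ in whether they carry lmo1118, and rejecting negatives loses true members.

That error requires a CC9 sample without the target. Your reads establish its presence in every CC9 extract, and you are testing that very DNA, so go ahead.

1. Run the samples at 10 ng.
2. Check the usual controls.
3. Record positives as CC9 and negatives as non-CC9.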